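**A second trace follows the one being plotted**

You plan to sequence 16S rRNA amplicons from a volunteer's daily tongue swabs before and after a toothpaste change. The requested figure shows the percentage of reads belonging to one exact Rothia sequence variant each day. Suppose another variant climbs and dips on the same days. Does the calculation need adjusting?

No adjustment is needed. Matching traces cause trouble when they are used to merge variants into one organism, because on the human tongue some variants from different families keep almost perfect pace with each other. Your figure concerns a single sequence's share of reads, which means the same thing whether or not the second variant sits in the same cells. Divide the Rothia variant's reads by that sample's total reads, multiply by 100, and plot the values by day with the toothpaste change marked.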